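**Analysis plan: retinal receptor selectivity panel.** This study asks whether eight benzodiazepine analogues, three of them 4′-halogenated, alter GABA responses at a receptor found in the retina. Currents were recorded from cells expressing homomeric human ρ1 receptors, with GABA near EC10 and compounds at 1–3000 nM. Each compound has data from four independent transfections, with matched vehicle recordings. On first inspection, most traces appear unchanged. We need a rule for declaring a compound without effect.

Each compound will be classified directly from its concentration-response curve.

We considered whether unchanged currents could reflect two opposing actions. That concern applies at receptors such as α1β2γ2, where potentiation at the classical benzodiazepine site may mask inhibition elsewhere, particularly for 4′-halogenated analogues. It calls for full curves in flumazenil. Homomeric ρ1 receptors lack the α/γ interface that forms this site, so that source of masking is absent and no flumazenil arm will be added.

The outcome will be I(GABA + compound) / I(GABA), divided by the vehicle ratio at the matching time. The transfection will be the unit of replication, and we will present means with 95% confidence intervals.

A compound will count as a modulator if its effect depends on concentration and the interval around its plateau excludes 1. Compounds with level curves will be reported as showing no detectable modulation over the tested range, and no potency will be fitted. These conclusions will apply to ρ1 receptors only.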